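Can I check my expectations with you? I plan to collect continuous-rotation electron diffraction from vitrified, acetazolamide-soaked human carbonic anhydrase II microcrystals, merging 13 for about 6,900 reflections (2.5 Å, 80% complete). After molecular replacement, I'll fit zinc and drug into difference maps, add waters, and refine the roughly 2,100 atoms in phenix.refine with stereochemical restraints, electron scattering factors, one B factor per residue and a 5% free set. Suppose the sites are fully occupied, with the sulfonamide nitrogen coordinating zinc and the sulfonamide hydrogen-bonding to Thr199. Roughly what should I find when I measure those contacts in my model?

You should find the sulfonamide nitrogen about 2.0 Å from the zinc, that same nitrogen about 2.7 to 2.9 Å from the Thr199 side-chain oxygen, and one sulfonamide oxygen about 2.9 to 3.1 Å from the Thr199 backbone nitrogen. I'd allow roughly 0.3 Å either way on each.

Those are just the usual lengths for a zinc–nitrogen bond and for hydrogen bonds, so what I'm asking myself is whether your data can recover them. You have about 6,300 positional parameters plus a few hundred B factors against 6,900 reflections, which looks thin. Could the geometry then depend on your starting coordinates or random seed? It could if the atoms moved independently, but the restraints supply thousands of bond lengths, angles and planes. The drug is a small, fairly rigid unit at full occupancy, the zinc and the two sulfurs are the strongest scatterers in the site, and Thr199 is held by the surrounding fold. I'd guess that different sensible starts would shift those contacts by a tenth or two of an ångström. That's well short of the roughly 0.8 Å separating a coordination bond from a hydrogen bond, so it wouldn't change your reading.

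So yes, expect a roughly tetrahedral zinc, bound by His94, His96, His119 and the drug's nitrogen, with both Thr199 contacts in hydrogen-bonding range. One decimal place is the right precision for quoting them.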